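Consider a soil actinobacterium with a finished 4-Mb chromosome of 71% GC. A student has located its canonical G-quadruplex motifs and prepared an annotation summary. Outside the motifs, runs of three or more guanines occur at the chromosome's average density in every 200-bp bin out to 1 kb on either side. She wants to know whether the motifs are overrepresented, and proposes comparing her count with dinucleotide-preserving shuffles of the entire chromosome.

Her proposal is sound. Whole-chromosome shuffling misleads when motifs lie within broad G-rich patches, as they often do in low-GC organisms. Chance matches climb steeply with guanine content, so spreading a patch's guanines across the genome sets the expectation too low. Enrichment must then be judged by shuffling within windows of about 1 kb.

Such patches reveal themselves through a surplus of guanine runs around the motifs. Here the flanks are at the chromosome average all the way out. The motifs occupy ordinary neighborhoods, which the overall composition represents fairly.

She therefore generates 1,000 shuffled chromosomes as planned and searches both strands of each with the pattern used on the real sequence. If k of them contain at least her observed count, then p = (k + 1)/1,001. She reports the observed count, the null mean, and log2((observed + 0.5)/(null mean + 0.5)).

If she finds an excess, she checks that it persists when identical motif sequences are counted once. She can then call the predicted motifs overrepresented, leaving selection and folding as separate questions.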